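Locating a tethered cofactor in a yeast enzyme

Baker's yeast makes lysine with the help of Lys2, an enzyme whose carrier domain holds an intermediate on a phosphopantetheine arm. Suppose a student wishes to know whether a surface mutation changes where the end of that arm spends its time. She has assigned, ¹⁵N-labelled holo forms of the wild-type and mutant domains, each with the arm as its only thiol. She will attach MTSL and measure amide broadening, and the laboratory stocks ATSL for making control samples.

The decisive choice is the diamagnetic reference, because every enhancement is measured against it. Although ATSL resembles MTSL, a flexible arm can be sensitive to small changes in its cargo. The acetylated head group can restrict the arm and produce two long-lived states, probably docked on the protein surface. Amides near the label then give two peaks each, even though the sample has one mass. Taking either peak as the reference roughly doubles the intensity ratio and places the label too far away. Such an error could be mistaken for an effect of the mutation.

Reduced MTSL differs from the radical by one hydrogen atom, so the student should let each sample serve as its own reference.

She first records a holo HSQC. She treats reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, separates out free label by size exclusion, and verifies the mass. Next she acquires every paramagnetic data set, measuring amide proton R₂ with initial delays near 0, 8, 16 and 24 ms and adapting them to the decay.

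Only then does she add fivefold excess ascorbic acid, from a 200 mM stock, to the same tube. DTT and TCEP are unsuitable because they release the label. After two hours at 25 °C, she rechecks the pH, confirms that bleached peaks have recovered to a steady height, and repeats the measurements.

To validate the reference, she overlays it on holo, counts peaks, and computes Δδ = √(0.5ΔδH² + 0.1ΔδN²). Shifts of about 0.1 ppm or less are reassuring, whereas doubling disqualifies it. The enhancement is Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching shows only transient approach within roughly 10 Å, and even a free arm can broaden amides within about 12 Å of its serine.

How often ATSL misbehaves is unknown, as the evidence is slight. If a domain cannot tolerate ascorbate, ATSL remains usable provided it passes the same validation.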